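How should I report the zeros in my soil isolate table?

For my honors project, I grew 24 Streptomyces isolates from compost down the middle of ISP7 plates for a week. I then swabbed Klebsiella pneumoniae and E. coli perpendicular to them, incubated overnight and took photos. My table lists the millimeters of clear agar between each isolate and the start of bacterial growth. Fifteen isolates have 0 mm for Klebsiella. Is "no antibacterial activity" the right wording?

Best answer: You can't tell from that number. Klebsiella on ISP7 can grow right next to an active Streptomyces and disappear farther along the streak. This is called a paradoxical zone. The evidence for it is limited, but it comes from exactly your combination.

Open your photos and compare each complete streak with Klebsiella on producer-free ISP7 of the same age. Label stretches as normal, impaired or bare, using differences among replicate controls to judge what counts as impaired. Each affected length is its end distance minus its start distance from the producer. For example, bare agar from 9 to 26 mm would mean 17 mm of complete inhibition despite a zero gap. Give complete and partial inhibition their own columns.

If you have no evenly grown controls, redo the assay with long, uniform swab strokes at 0.5 McFarland. Retest any distant clearing with fresh cells, streaked in the opposite direction, to see whether it recurs at a similar distance.

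Write "inactive under the tested conditions" only where the entire streak matches its control.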